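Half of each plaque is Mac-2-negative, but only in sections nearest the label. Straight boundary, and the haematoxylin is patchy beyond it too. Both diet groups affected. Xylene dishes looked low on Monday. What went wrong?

This is almost certainly incomplete dewaxing. Slides stand in the rack with the label uppermost, so low xylene leaves wax in the sections nearest the label. Wax excludes both antibody and haematoxylin, and the straight boundary marks the liquid level.

To confirm it, line up several slides from that run. The boundary should sit at the same height regardless of plaque orientation. Hold one in the rack beside the dishes to compare levels, and look for glassy, water-repellent patches once its coverslip is off.

A low alcohol bath, or retrieval buffer boiling down and letting the upper sections dry, can leave a similar line, so check those volumes too. Poor antibody coverage alone would not explain the haematoxylin.

For the next run:

- Replace the xylene and alcohols, filling to at least 1 cm above the highest section with the rack in place.
- Bake spare sections at 60 °C for 30 to 60 minutes, then give them three 5-minute changes of xylene.
- Rehydrate through two changes of 100% ethanol, then 95% and 70%, for about 3 minutes each. Water should then sheet evenly. If it beads, go back through the alcohols to xylene.
- Keep sections submerged during retrieval and wet afterwards.
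- Try two spare slides with haematoxylin alone before committing the batch. Even staining up to the top section shows that dewaxing is fixed.

If you have no spares, soak off the coverslips in xylene, dewax fully, and repeat retrieval and staining on one slide first. Any existing DAB will remain and darken with restaining, so rescued slides are better for morphology than quantification.

Exclude the affected sections from Mac-2 measurements even though both diet groups are involved, because the area lost differs between plaques. Sections well below the line are usable if evenly counterstained and anatomically matched across mice. A fill line marked on each dish should stop it happening again.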